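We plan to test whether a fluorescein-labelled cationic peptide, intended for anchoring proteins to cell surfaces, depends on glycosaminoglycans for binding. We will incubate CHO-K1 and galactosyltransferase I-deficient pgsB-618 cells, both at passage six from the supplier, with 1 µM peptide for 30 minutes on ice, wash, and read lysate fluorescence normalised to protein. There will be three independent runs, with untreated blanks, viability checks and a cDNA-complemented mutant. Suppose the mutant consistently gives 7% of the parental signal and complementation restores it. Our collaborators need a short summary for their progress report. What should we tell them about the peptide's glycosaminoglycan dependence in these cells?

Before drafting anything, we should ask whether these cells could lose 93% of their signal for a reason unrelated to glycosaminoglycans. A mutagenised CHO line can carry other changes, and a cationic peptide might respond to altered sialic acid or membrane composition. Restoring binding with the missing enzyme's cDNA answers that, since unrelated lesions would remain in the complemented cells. Could the mutant stock contain cells that still make glycosaminoglycans? Passage six does not guarantee a uniform culture, and a lysate would hide a mixture. Had the two lines bound equally, we would need to stain for heparan sulfate cell by cell, and subclone a mixed stock, before claiming independence. Here, though, the mutant has lost 93% of the signal. Any cells binding like the parent must fit within the remaining 7%, and could only make us understate the dependence. The same goes for peptide stuck to plastic, while ice limits uptake and protein normalisation covers unequal cell recovery.

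We can send the summary without further experiments. It will say that the peptide's binding to these CHO cells is largely glycosaminoglycan-dependent: after 30 minutes on ice at 1 µM and washing, deficient cells retained 7% of the parental signal across three independent runs, and galactosyltransferase I complementation restored binding.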